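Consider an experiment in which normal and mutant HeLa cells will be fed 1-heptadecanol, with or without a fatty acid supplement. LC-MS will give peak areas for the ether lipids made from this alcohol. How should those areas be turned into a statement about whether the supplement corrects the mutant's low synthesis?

Each peak reflects labeled product plus background, scaled by recovery and sample amount. So calculate, for PE(O-39:7) and PC(O-37:4) individually:

Labeling = area / (class internal standard area × protein) − the same ratio in heptadecanol-free vehicle cultures.

One value could represent both only if phosphatidylethanolamine (PE) and phosphatidylcholine (PC) moved together. Yet palmitate cuts wild-type HeLa ether PC labeling sharply and PE slightly, and in HSD17B4 knockouts it nearly restores PE without changing PC. Summing therefore blurs the responses, and PC alone proves neither inhibition nor failed rescue. Report both values, naming PE-only recovery an ether PE rescue.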